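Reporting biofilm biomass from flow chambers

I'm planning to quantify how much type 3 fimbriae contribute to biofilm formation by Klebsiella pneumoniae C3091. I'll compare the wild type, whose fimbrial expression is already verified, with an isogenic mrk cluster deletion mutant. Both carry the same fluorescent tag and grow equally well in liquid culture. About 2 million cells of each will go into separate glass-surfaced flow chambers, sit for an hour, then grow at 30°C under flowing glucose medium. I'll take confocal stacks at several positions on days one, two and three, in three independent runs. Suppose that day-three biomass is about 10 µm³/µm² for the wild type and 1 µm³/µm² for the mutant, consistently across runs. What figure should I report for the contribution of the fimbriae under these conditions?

The final number counts cells that attach, multiply, resist washout and fluoresce. Inocula and liquid growth are matched, so cells lost to the effluent through poor attachment or cohesion are part of the effect being measured. At imaging, dim cells deep in the thicker wild-type film could be missed. That would understate the contribution, and only modestly: even a true wild-type biomass of 15 µm³/µm² would move the reduction from 90% to 93%.

The deletion could also disturb neighboring genes, including the nearby mrkHIJ regulators. However, these act largely on type 3 fimbrial expression, which is already abolished. A separate effect would have to cause much of a tenfold loss while leaving growth intact, which is far less likely than loss of a known adhesin. Complementation would confirm the attribution.

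The figure to report is about a 90% reduction in day-three biomass on deleting the type 3 fimbrial cluster, calculated as (10 − 1)/10, or a tenfold difference, with uncertainty taken from the three runs. It describes how much cellular biomass depends on these fimbriae on glass in flowing glucose medium at 30°C, combining their effects on attachment and later accumulation.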